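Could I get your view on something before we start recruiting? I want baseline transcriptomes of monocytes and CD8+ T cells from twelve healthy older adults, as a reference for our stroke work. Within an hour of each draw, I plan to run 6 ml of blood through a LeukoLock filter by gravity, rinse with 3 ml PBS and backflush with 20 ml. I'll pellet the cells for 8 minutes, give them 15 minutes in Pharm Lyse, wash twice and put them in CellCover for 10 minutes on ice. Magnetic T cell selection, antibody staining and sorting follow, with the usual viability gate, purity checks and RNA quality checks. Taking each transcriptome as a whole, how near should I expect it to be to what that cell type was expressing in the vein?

The thing I'd examine first is that LeukoLock was designed to capture total leukocytes and stabilise their RNA immediately on the filter. That use doesn't require cells to come off again, or to stay transcriptionally quiet afterwards. Yours must do both, and they remain unstabilised for roughly 45 minutes of processing on top of the wait after the draw.

Monocytes in particular respond to surfaces, shear and lysis buffer. Transcripts such as FOS, JUN, EGR1, DUSP1 and CXCL8 can rise severalfold within that time. To reshape the whole profile, however, handling would have to change thousands of transcripts. Most mRNAs have half-lives of hours, and your cells spend this interval at room temperature or below, with no deliberate stimulus and only brief filter contact. I would expect roughly tens to a few hundred genes to move appreciably, with fewer in the T cells.

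The filter could also retain the most adherent cells, which a purity check would not reveal. That may lower monocyte yield and shift subset proportions, but classical monocytes make up roughly 80 to 90% of the population and the subsets share most of their expression. Recovery would have to be extremely selective to change the overall picture. Comparing CD14/CD16 and naive/memory proportions with whole blood from your first donors would show any skew.

I would expect both transcriptomes to be close to their state in the vein overall, with CD8+ T cells somewhat closer than monocytes, so the plan is reasonable for your reference. Keep the steps after CellCover cold, and match the anticoagulant and processing times in the stroke cohort. Treat immediate-early and acute inflammatory transcripts cautiously, since their individual levels may reflect handling even when the overall profile is faithful.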